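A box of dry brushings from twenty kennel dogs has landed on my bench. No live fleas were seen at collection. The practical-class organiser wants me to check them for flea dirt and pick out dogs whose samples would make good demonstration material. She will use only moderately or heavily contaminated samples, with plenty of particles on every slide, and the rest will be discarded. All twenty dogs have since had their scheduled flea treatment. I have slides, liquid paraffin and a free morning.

Most people would mount the debris in paraffin and look down the microscope, and that is my first thought too. Before starting, I should consider whether it could miss anything that matters.

Microscopy falls short when a sample holds just one or two small fragments, which are easily lost among skin scale. If such a trace would alter a dog's treatment, I would put half the dry material on wet blotting paper, read it for reddish halos after ten minutes' drying and accept a positive from either test.

Here, however, the organiser wants only samples rich in flea dirt, and the dogs have been treated regardless. A sample with one overlooked speck would be discarded just as it would if I had found the speck. At the levels she needs, microscopy is dependable enough.

I'll go ahead with ordinary mounts. I'll remove the hair, lower the condenser and scan each coverslip in rows at ×40 total magnification. Samples with abundant dark red, curved or rounded particles go to the class, and I'll label the others "unsuitable for demonstration".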